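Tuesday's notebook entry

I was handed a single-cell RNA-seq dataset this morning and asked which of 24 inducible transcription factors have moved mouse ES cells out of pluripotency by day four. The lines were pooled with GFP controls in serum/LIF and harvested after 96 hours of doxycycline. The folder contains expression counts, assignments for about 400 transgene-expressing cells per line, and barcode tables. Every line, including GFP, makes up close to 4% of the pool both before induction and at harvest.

These data arise by sampling whichever cells remain after days of shared growth, so each line's count reflects its starting share, division, and survival. In serum/LIF, a potent factor can transform expression within 12–24 hours and then lose ground as its cells slow down and die. When that happens, a day-four sample misses strong hits, and I would ask for a 24-hour harvest.

My barcode tables show that it hasn't happened here. Every line has held its share against GFP, and each supplies hundreds of cells that express the transgene. No factor has become too scarce to test, so I can answer the day-four question with the day-four data.

I'll drop the 24 screened genes, compute about 50 principal components, and measure how far each cell lies from the GFP centroid. After standardizing by the mean and SD of the GFP distances, I'll run Mann–Whitney tests against GFP at adjusted P < 0.01. Then I'll repeat with pluripotency and lineage genes, check which way they move, and send back scores with cell counts. I don't need another harvest.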